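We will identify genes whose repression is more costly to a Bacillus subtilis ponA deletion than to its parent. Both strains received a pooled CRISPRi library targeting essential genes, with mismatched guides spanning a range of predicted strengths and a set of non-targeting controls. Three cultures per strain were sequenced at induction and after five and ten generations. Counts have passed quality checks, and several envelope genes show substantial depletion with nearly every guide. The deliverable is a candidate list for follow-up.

A list ranked only by area between fitness curves could omit the envelope genes we most want. When slight repression already hurts the parent, both strains reach the fitness floor over most guide strengths, and only the weakest guides can reveal extra sensitivity. Averaging dilutes that gap. We will therefore also compare fitted fitness at zero predicted strength and report hits from either score.

1. Fitness will be log2 fold change relative to non-targeting guides at ten generations. Predicted strength s will run from 0 to 1.

2. For each gene and strain, we will fit f(s) = B/(1 + exp(−H(s − M))), with plateau B, steepness H and midpoint M. Because the weakest guides can still repress, M may be negative and f(0) will remain free. Flat, heavily depleted curves will be retained.

3. The area score will be the mean of f_mutant(s) − f_parent(s). The weak-end score, calculated for every gene, will be f_mutant(0) − f_parent(0). Where guides near zero are lacking, we will use the lowest strength covered in both strains. Negative scores indicate greater cost to the mutant.

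4. A paired bootstrap including replicate variation will supply 95% intervals. Either interval excluding zero makes a candidate, and false discovery adjustment will span both sets of tests.

5. We will report the union, with direction and detecting score. No area cutoff will apply to weak-end hits.

6. We will plot each measure in mutant against parent and judge hits against any global shift, noting that detrending can remove shared real effects.

7. Weak-end hits will need several concordant weak guides with counts above detection. Priority genes will be retested with weak, strong and non-targeting guides, expecting the weak guide to separate the strains and the strong one to impair both.

Genes saturated throughout in both strains will be examined at five generations or reported as unresolved.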